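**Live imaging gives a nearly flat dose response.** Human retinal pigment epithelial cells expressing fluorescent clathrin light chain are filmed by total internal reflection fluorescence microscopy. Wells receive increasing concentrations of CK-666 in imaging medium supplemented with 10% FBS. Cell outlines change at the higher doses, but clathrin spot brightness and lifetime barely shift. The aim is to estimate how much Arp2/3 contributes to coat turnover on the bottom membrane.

Suspect the medium before concluding that the contribution is small. Branched actin remains plentiful under CK-666 when serum is at 2–10%, so every well may be only partly inhibited. A changed outline does not establish inhibition at coats.

Rerun the experiment after about 18 hours in DMEM with 0.1% FBS. Include wells given 200 µM CK-666 for 4 hours in L-15 with 0.1% FBS, at 37°C without added CO₂. Film in that same solution, because warm, drug-free medium with serum brings branches back within half a minute.

Normalize to wells with matching starvation and DMSO, since low serum alone enlarges flat lattices. Retain a 10% FBS well to gauge that shift.

Your microscope cannot resolve branches, and the evidence for these conditions is qualitative. Unroof parallel coverslips for platinum replica electron microscopy and score the share of lattices adjoining branched networks. Controls should retain networks, and most treated lattices should be free of them. Otherwise, the flat response remains inconclusive. If your cells require serum, describe the inhibition as partial.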